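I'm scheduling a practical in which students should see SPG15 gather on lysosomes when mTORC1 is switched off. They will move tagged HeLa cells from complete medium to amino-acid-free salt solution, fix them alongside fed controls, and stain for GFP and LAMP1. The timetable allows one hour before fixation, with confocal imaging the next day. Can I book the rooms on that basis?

The words "switched off" made me pause, because an inactive protein may keep its seat and shut others out. In yeast, a heat-inactivated protein can make a weakly binding replacement look worse than it is, possibly by holding on to their common partner.

For that to happen here, idle mTORC1 would have to stay on lysosomes. It does so with Torin1 or rapamycin, which within an hour leave less SPG15 there than in fed cells, perhaps through competition. But your students are withdrawing amino acids, which releases mTORC1. An hour of starvation in HeLa cells is just the condition known to increase lysosomal AP-5/SPG11/SPG15.

So book the rooms. Have them starve for the hour, fix both sets together and image at identical settings, expecting more puncta in the starved cells.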